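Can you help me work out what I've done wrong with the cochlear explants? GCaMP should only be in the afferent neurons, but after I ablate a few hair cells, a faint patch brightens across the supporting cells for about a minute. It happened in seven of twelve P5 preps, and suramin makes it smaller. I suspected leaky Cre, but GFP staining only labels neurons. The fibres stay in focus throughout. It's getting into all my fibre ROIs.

You probably haven't done anything wrong. Damaged hair cells trigger ATP-driven waves through supporting cells, and at least under two-photon imaging, the epithelium can brighten without any GCaMP. Like a calcium response, this can last about a minute and shrink with purinergic blockers, so neither your timing nor the suramin effect shows that the patch reports calcium.

My best bet is altered light scattering, because ATP makes supporting cells shrink at this age, especially in Kölliker's organ, though the mechanism isn't certain. Next is mitochondrial flavoprotein autofluorescence, which overlaps GCaMP. The third possibility is real GCaMP signal scattered from activated fibres outside your focal plane.

Repeat the ablation in GCaMP-negative littermates at identical settings, matching cochlear turn and lesion size and recording transmitted light too. Use several preps, since only about half respond, and compare raw ΔF, because dim baselines inflate ΔF/F. If the patch persists, it is intrinsic. Close tracking of the transmitted signal favours scattering, while brightening without it favours autofluorescence. If it needs GCaMP, tighten your optical sectioning. A puff of 10 to 100 µM ATP will test whether you can reproduce it without injury.

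For existing data, draw tight ROIs and subtract an adjacent fibre-free region, equally far from the lesion, before calculating ΔF/F. Check that other fibre-free regions come out flat. If they don't, interleave 405 nm excitation (roughly 810 nm for two-photon) next time as an approximately calcium-independent reference. Trust responses that follow the fibres' outlines and clearly exceed those in negative tissue.

Keep the patch traces, and recheck any suramin effect on your fibres after correction, since some of it could be the background shrinking. The reduction should exceed what suramin produces in GCaMP-negative preps.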